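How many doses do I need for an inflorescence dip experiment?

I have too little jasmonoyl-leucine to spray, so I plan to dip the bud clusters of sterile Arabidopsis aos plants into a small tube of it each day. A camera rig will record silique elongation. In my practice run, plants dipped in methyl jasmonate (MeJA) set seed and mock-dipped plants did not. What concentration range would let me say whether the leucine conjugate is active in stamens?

First establish whether dipping in jasmonoyl-isoleucine (JA-Ile) restores fertility. Unless the known hormone works by your route, no series of negative doses will show that your compound is inactive. As sprays, MeJA is dependable, free jasmonic acid is weak, and JA-Ile does almost nothing. Don't count on immersion or a dose of 1 mM to fix that. Polar conjugates probably struggle to reach anthers in closed buds, so your practice run shows only that the plants can be rescued.

1. Assign six or more plants each to 0.1% Tween-20 alone, 440 µM MeJA and 500 µM JA-Ile. Dip daily for two weeks, housing the MeJA plants elsewhere because the vapor travels.
2. If MeJA fails, troubleshoot. If only MeJA works, change the approach. You could place solution inside buds, or measure COI1–JAZ binding with several JAZ proteins. Neither is a validated fix. Detecting conjugate in whole flowers is no substitute, since it may be in the wrong tissue.
3. When JA-Ile rescues repeatedly, give your candidate in exactly that way beside all three controls. This is the time to add doses.
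4. Add aos gh3.10 jar1 plants, because ordinary aos can rebuild JA-Ile from released jasmonic acid. Verify by LC-MS that JA-Ile stays at background in the triple mutant, as defined by extraction blanks and untreated aos.
5. Record how many plants respond and how many siliques each bears. Disregard stray siliques that don't recur.

With JA-Ile working, a negative means lower activity or poorer delivery. Rescue confined to aos suggests conversion to JA-Ile. Rescue of the triple mutant probably bypasses JA-Ile, but another metabolite could be responsible, and even MeJA can give slight seed set there.

The evidence on dipping is thin and comes from the triple mutant, so let your pilot decide whether your formulation works.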